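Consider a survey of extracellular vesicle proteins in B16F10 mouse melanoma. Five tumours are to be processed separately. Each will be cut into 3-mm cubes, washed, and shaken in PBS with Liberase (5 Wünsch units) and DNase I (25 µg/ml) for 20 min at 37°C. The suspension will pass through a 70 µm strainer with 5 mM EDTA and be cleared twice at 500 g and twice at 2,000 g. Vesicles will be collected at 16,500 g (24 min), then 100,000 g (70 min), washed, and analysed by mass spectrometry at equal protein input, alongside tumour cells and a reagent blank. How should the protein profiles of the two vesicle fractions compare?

Let's start with what the two pellets share. They come from the same digest, so host cell contributions and enzyme exposure are broadly matched. What differs is how quickly their contents sediment, and that sorts contaminants as well as vesicles.

Suppose we rupture some cells. Nuclei and large debris leave in the clearing spins, but remaining mitochondria and melanosomes favour the 16,500 g pellet, while microsomes and ribosomes favour the 100,000 g pellet. That error doesn't cancel, and the reagent blank cannot see it. To erase the distinction between fractions, though, debris would have to swamp both with similar material. With coarse cutting, brief digestion, no homogenisation and four clearing spins, that is unlikely unless the tumours are very necrotic. We should still expect enough to make individual organelle proteins uncertain as cargo.

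Next we ask whether equal protein input is really equal. B16F10 makes melanin, which can inflate colorimetric protein readings and should be more abundant in the heavier pellet. We could therefore underload that fraction and detect fewer proteins. This is mostly a common scaling error, so measuring cleaned peptides and normalising intensities should preserve the pattern of enrichment.

We should therefore expect two substantially overlapping but distinguishable profiles, with both differing from tumour cells through enrichment of membrane and trafficking proteins and relative depletion of nuclear proteins. The 16,500 g fraction should look more cell-like, with more mitochondrial, endoplasmic reticulum, cytoskeletal and melanosomal proteins. The 100,000 g fraction should lean towards syntenin, ALIX, TSG101 and CD81, along with some ribosomes and other nonvesicular complexes. Annexins, flotillins and several tetraspanins will appear in both, so the differences will be mainly quantitative. We can report these as large and small vesicle-enriched fractions, and use density flotation and protease protection before claiming a particular protein as cargo.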